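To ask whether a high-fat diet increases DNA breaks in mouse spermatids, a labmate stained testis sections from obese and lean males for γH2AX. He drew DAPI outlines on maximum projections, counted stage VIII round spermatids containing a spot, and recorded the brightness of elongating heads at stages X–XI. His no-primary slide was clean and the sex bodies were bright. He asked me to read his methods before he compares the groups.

I told him that these are the stages at which anti-γH2AX has been suspected of staining acrosomes, something neither control can detect. The suspicion is unconfirmed, and other labs find no such round-spermatid signal, so he should check before excluding anything.

He should add peanut agglutinin at about 5 µg/mL, rule out bleed-through, and examine unprojected confocal planes about 0.3 µm apart in normal testis. At stages where γH2AX does not follow the acrosome, whole nuclei remain the right region. Where it does, he should score the DAPI mask minus an acrosome mask enlarged by the measured blur, setting inseparable cells aside as unscorable. Only spots inside the scoring region count. Elongating heads also contain true γH2AX from remodeling at about steps 9–12, so their background-corrected means must be compared step for step.

If he masks, he should repeat the per-mouse analysis without the mask and with a wider one, and report excluded volume and cells. Any diet effect still needs a second γH2AX antibody and a comet or TUNEL assay.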